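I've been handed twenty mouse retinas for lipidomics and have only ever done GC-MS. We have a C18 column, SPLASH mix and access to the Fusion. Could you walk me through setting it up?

I would use an MTBE extraction followed by C18 LC-MS/MS in separate positive and negative runs. The lipids stay intact, so there is no derivatization. Practice on spare tissue first, and keep the retinas at -80 °C, since their abundant DHA oxidizes readily.

Homogenize each retina cold in 225 µL methanol containing 0.01% BHT, with 5 to 10 µL SPLASH added. Transfer to glass, add 750 µL MTBE, shake for 30 minutes, then add 188 µL water and centrifuge. Collect the upper layer, dry under nitrogen and redissolve in 100 µL of 1:1 isopropanol/methanol. Keep the pellet for protein normalization, extract two blanks, and pool a little of every extract as a QC.

Use 60:40 acetonitrile/water for A and 90:10 isopropanol/acetonitrile for B, both with 10 mM ammonium formate and 0.1% formic acid. Dissolve B's salt in a little water first. For a 2.1 × 100 mm column, try 0.25 mL/min at 50 °C, running 30 to 100% B over 20 minutes, with five minutes each for washing and re-equilibration. Inject 2 µL, testing QC dilutions to avoid overload.

Start at +3.5 and -2.8 kV, scanning m/z 250 to 1,500 at 120,000 resolution. Collect data-dependent HCD at 15,000 with stepped energies of 20, 30 and 40. If large fragments look weak, try starting the MS/MS scan near m/z 150, as the Fusion can lose ions above roughly five times the first mass. This may not hold on yours, so compare SPLASH spectra before and after. Condition with five QC injections, randomize the samples and repeat the QC every five.

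Process in MS-DIAL, normalize to the matching SPLASH class and protein, and drop features prominent in blanks or with QC variation above 30%. Treat the amounts as semiquantitative, and use negative mode fragments to assign phospholipid chains. Strong PC 40:6 and PE 40:6 signals are a good sanity check. If you also need total fatty acid composition, save some extract for FAME analysis by GC-MS.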